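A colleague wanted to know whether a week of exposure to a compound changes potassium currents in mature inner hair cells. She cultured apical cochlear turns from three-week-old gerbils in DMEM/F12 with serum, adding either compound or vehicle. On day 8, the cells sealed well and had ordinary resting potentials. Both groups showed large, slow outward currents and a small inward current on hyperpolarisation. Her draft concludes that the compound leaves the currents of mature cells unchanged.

The conclusion does not follow, because her controls have probably lost their mature currents. These cells remain recordable for at least eight days, but DMEM/F12 contains about 1.1 mM calcium, which closes most resting transducer channels. Without that depolarising current, the cells regress. Fast BK current, normally nanoamperes, disappears by about day 5, and the immature inward rectifier I_K1 returns, reaching about 100 pA by day 8. She could not have detected a loss of BK current when none remained. Resting potential offers no reassurance, since I_K1 can replace the mature KCNQ4 current with little voltage change.

She should repeat the experiment as follows.

1. Keep explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin.
2. Make the decisive change, which is to buffer free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA. Verify the concentration in the complete medium. This increases resting transducer current and preserves more BK current.
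3. Record from acute tissue as well as vehicle controls cultured for equally long.
4. Measure BK current near −25 mV, 0.7–1 ms after stepping from −84 mV. Subtract it from the current at about 160 ms to obtain the slow delayed rectifier.
5. Measure KCNQ4 current as the peak minus the steady deactivating inward current at −124 mV.
6. Look for I_K1 with hyperpolarising steps from −64 mV. It activates, whereas KCNQ4 current deactivates. Do not fit leak at very negative voltages, as that subtracts real I_K1.

If the compound then reduces BK current, it might be acting indirectly by blocking transduction. A low-calcium group with 50 µM d-tubocurarine would show what such a block looks like. The timings rest on few cells, so she should confirm them by sampling her controls partway through the week.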